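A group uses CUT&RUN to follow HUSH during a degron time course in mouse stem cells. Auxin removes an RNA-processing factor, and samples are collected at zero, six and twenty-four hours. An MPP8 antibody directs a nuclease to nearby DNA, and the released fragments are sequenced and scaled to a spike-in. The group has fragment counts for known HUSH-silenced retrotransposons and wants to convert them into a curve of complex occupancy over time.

Begin with what releases a fragment.

1. The nuclease cuts near accessible MPP8, regardless of its partners. Let H be HUSH occupancy at an element and K be occupancy by MPP8 outside HUSH, which is prominent at TRIM28-bound LTRs. In a simple linear model, background-subtracted signal is M = aH + bK, where a and b are recovery efficiencies.

2. Let f = aH/M be the fraction of time-zero signal due to HUSH. If H later changes by a factor h and K by a factor k, with constant efficiencies, then M(t)/M(0) = fh + (1 − f)k.

3. This ratio generally equals h only when f is 1 or k equals h. Validating a target shows that f exceeds zero, but does not make it 1. Spike-ins and replicates improve the measurement of the sum without separating its terms.

4. Even the sign can be wrong. For illustration, set f = 0.5, h = 0.2 and k = 3. The ratio is 1.6, although four fifths of HUSH has gone.

5. A second observable is therefore necessary. TASOR defines HUSH, so its signal is T = cH, with its own efficiency c, and T(t)/T(0) = h. Measure TASOR, ideally through an endogenous tag, at every time point. The desired curve is log2[T(t)/T(0)].

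6. Since f varies among elements, map TRIM28 and calculate both proteins' log ratios separately for TRIM28-bound and unbound targets. Divide further by H3K9me3 and repeat family so that LINE-1 losses cannot cancel LTR gains.

7. At sites with MPP8 but no TASOR, f is zero and the ratio reports k. A rise at those bound by TRIM28 indicates an effect outside HUSH.

The model supplies no universal correction factor, and it does not prove that freed MPP8 transfers to TRIM28. The supporting evidence comes from one cell type, so compare the two curves in your own system. Where TRIM28 is absent and they agree, MPP8 is a reasonable proxy.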